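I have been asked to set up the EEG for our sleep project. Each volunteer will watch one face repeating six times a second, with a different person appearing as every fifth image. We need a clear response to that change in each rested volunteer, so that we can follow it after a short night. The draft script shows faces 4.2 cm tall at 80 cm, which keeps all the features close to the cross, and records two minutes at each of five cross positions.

First I must enlarge the faces to at least 9.4 cm, or about 6.7°, where individual detection levels off. The draft gives only 3°. That weakens the identity response so badly that I would expect roughly one rested adult in seven to reach significance at all five positions, leaving few dependable baselines. Nor can I count on compact faces to make gaze irrelevant. If time allows only one position, I will put the cross just below the nasion, the dip between the eyes. Its advantage is tentative, so I will pilot it with repeat recordings.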